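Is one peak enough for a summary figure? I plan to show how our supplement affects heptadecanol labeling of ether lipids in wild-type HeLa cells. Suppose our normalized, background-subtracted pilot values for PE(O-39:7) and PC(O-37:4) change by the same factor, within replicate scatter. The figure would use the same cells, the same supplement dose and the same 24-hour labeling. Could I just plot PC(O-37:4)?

Yes, one marker will summarize that response.

The reason people normally report both after adding fatty acid is that the classes can diverge. Give wild-type HeLa palmitate and labeled ether phosphatidylcholine (PC) drops a lot, whereas ether phosphatidylethanolamine (PE) drops just a little. Give it to HSD17B4 knockouts and PE labeling nearly recovers with no movement in PC. A PC-only plot misleads in those cases, and a rescue experiment needs both markers even when they agree in wild type.

Your pilot, though, is exactly the relevant check: it compares the two fold changes with and without supplement. They would agree within scatter, and you are keeping the cells, dose and time the same. Plotting PE would tell your reader the same thing.

Process PC(O-37:4) as usual. Normalize it to your PC internal standard and protein, take off the background from vehicle cultures without heptadecanol, and divide supplemented by unsupplemented. Name the marker on the axis, mention the pilot agreement in the legend, and go ahead with the single panel.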